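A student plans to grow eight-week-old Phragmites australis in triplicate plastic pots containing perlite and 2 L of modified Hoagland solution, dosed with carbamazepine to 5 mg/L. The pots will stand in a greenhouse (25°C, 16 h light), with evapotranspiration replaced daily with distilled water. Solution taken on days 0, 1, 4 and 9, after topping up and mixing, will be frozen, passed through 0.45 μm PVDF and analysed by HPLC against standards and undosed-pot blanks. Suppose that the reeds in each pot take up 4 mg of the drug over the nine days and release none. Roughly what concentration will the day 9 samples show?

Let's start with the inventory. We have 2 L at 5 mg/L, so each pot holds 10 mg of carbamazepine. If the reeds remove 4 mg, we have 6 mg left, provided nothing else takes a share. To shift our answer by even 0.5 mg/L, another sink would have to remove a full milligram.

Could the pot, perlite or greenhouse do that? Carbamazepine is neutral at the pH of Hoagland solution and only moderately hydrophobic, with a log Kow of about 2.5. Perlite is a silicate glass with almost no organic matter to hold it, and the pot wall offers little area. The drug is effectively nonvolatile and resists both hydrolysis and biodegradation. Nitrate and iron in the medium can promote indirect photolysis, but the glazing cuts the ultraviolet, and the pot and perlite shade the liquid. Together, these losses are likely to be a few percent, as a rough estimate.

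Next we follow the water. Evapotranspiration concentrates the solution between top-ups, but we restore the volume and mix before sampling, so that effect cancels. Distilled water adds no drug, and withdrawing a few millilitres for analysis removes a negligible amount.

Finally, we follow the sample through the freezer and filter. Freezing concentrates solutes locally, but a few mg/L is far below the drug's solubility of roughly 100 mg/L or more, so thawing and mixing restores a uniform solution. Hydrophilic PVDF binds little of this compound, and any small proportional loss would also affect day 0.

We therefore divide 6 mg by 2 L and expect the day 9 samples to show about 3 mg/L, or 60% of the starting concentration, with minor losses putting them at most slightly lower.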